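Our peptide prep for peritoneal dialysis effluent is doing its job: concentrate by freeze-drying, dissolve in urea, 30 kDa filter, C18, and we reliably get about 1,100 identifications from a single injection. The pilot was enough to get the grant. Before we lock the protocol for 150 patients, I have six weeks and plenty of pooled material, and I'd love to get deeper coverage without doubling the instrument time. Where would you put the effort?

I'd put the effort into a quick extraction test, then acquisition and a deep library. Fractionating the pool costs instrument time once, whereas fractionating patients costs it 150 times.

Settle the prep in week one, so the library matches it. Urea alone can recover peptides poorly from wound fluid, probably because they stay bound to retained proteins or the membrane. Effluent may differ, so compare replicate aliquots in urea alone, with 0.05% RapiGest, and with 0.1% TFA, incubating for 30 minutes before filtering. Cleave RapiGest with acid before C18, and choose by unique peptide count. Also test a second rinse of the filter, pooled with the filtrate. Keep urea fresh and at room temperature to limit carbamylation.

Alongside, run a loading series, roughly 100 ng to 1 µg for nanoLC, and spread the gradient over where your peptides elute. Assuming these are endogenous peptides, use a no-enzyme search with rescoring, allowing oxidation and hydroxyproline for collagen fragments.

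In weeks two to four, separate 50 to 100 µg of pooled peptides into 8 to 12 high-pH reversed-phase fractions and run them by DDA, including singly charged precursors. Use that library for single-injection DIA at your current run length, aiming for at least six to eight points per peak. If DIA is impractical, DDA with matching to the library runs is a reasonable fallback. FAIMS is also worth trying if you have it.

Use the last fortnight to compare old and new methods on five independent preps and several individual patients. Count peptides quantified with CVs below 20%, and switch only for a clear gain. Before finishing, freeze enough pooled QC aliquots for the whole study.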